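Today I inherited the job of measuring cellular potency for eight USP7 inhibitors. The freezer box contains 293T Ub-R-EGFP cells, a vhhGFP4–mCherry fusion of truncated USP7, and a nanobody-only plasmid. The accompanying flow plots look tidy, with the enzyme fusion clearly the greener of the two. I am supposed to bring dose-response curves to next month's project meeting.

I need inhibition to turn these cells dim, and it probably won't. Bound this tightly, even inactive USP7 protects the reporter almost completely, which my nanobody-only plasmid cannot reveal. Good compounds would look useless.

I'll weaken the nanobody with R35Q, at the arginine before the conserved framework 2 tryptophan, and accept losing roughly half the rescue. Then I'll compare active, catalytically dead and enzyme-free versions at matched mCherry. I'll start the eight titrations once only the active fusion is bright and FT671 brings it down.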